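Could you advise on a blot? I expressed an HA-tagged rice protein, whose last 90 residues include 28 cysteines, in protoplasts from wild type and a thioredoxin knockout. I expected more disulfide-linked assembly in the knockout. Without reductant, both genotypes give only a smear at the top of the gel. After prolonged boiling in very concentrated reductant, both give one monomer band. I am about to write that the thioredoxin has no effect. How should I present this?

A subunit runs as oligomer whether one disulfide holds it there or ten, so your smears could match despite very different crosslinking. Exhaustive reduction erases any difference too. Before concluding anything, try partial reduction, which should release lightly attached subunits first.

Make fresh lysates without reductant, adding 100 mM N-ethylmaleimide to stop disulfides forming during extraction. If that alone yields a measurable mixture of monomer and oligomer, compare the genotypes directly.

Otherwise, divide each lysate among SDS buffers containing 0, 1, 4, 10 and 30% final β-mercaptoethanol. This range is an untested starting point, but keep its upper end, because the customary 4% may only partly reduce a tail like yours. Match protein concentration and exposure time, and heat everything at 98°C for ten minutes.

Run the genotypes side by side at each dose, transfer the wells too, and calculate oligomer/(monomer + dimer + oligomer). Fix a dose where wild type clearly shows both forms, then repeat with independent preparations. Report any consistent difference as altered resistance to reductant, which is indirect evidence of altered crosslinking.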